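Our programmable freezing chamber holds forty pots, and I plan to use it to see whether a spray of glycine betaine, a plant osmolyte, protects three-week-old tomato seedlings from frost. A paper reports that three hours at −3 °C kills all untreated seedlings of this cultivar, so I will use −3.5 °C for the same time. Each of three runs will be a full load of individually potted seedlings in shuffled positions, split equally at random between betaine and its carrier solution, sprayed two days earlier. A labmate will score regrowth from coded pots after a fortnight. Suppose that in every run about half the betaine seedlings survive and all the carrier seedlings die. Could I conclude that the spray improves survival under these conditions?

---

Three full loads give sixty seedlings per treatment, with about thirty survivors on betaine and none on carrier. Within one run, the probability that all ten survivors would fall in the betaine group by chance is about one in five thousand, and the pattern appears three times. Chambers are never perfectly uniform, and seedlings differ in vigour, but random allocation and shuffled positions prevent warm spots or sturdy plants from consistently favouring one treatment. Coded scoring after a fortnight also leaves little room to mistake temporary wilting for death in one group.

The reported lethal exposure might not transfer exactly to this chamber or these plants. If it killed only nine seedlings in ten, about six of sixty would survive unaided. Such survivors would appear in both groups, however, and the concurrent controls measure that background directly. The comparison does not depend on the published threshold being exact.

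Survival can change steeply with temperature, so a small shift in tolerance, or in the temperature at which ice first forms, could produce a large difference in the counts. Complete mortality in the controls also hides how far beyond their limit they were taken. This prevents an estimate of protection in degrees and leaves the mechanism open, but the proposed conclusion requires neither. A seedling that lives because the spray helped it avoid freezing has still survived because of the spray.

Finally, the carrier may have some effect of its own, for example by wetting leaves and encouraging ice formation. Both groups receive it at the same time and have two days to dry, so the added betaine remains the only systematic difference between them.

Yes, those results would justify concluding, with high confidence, that the betaine spray improves survival relative to its carrier in three-week-old seedlings of this cultivar after three hours at −3.5 °C. Go ahead as planned.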